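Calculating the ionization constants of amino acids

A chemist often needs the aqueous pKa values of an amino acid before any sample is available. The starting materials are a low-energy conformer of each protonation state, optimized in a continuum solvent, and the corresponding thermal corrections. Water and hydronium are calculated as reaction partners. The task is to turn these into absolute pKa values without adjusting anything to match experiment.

The treatment of the solvent deserves the most care. Electron density spills beyond the molecular cavity, particularly for anions and zwitterions, and models differ in how they account for it. The familiar IEF-PCM, with UAKS cavities, can run about two units high. The older D-PCM with explicit escaped-charge compensation typically has half a unit to one unit less error, apparently through reduced bias. Uncompensated D-PCM offers no such benefit.

In Gaussian 09, request `M062X/6-311++G** SCRF=(DPCM,Solvent=Water,G03Defaults,Read)` and supply `Radii=UAKS`, `Alpha=1.2`, `Surface=SES` and `ICOMP=4`. Verify that compensation, cavitation, dispersion and repulsion are printed. Resist enlarging the basis or altering the cavity, because empirical radii probably work best near their calibration conditions.

Apply these settings to all four species in HA + H2O → A⁻ + H3O⁺ and add thermal corrections. With ΔG in kcal/mol at 298 K and 1 M standard states, pKa = ΔG/1.364 − 1.74.

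Side chains remain uncertain by about three units. The preference rests on amino acids alone and lapses if an offset is fitted, so test known analogues first.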